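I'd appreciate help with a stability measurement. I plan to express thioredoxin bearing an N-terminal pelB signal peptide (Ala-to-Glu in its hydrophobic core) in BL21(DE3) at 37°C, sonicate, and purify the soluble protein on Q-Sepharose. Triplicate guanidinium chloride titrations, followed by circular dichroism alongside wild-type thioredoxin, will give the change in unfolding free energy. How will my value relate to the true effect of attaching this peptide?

Your titration relies on having a single, soluble species that unfolds reversibly in two states. Thioredoxin is a classic example, so the question is whether the peptide takes any of those properties away.

I'd first consider cleavage, since pelB is normally removed and you would then be comparing two almost identical proteins. However, signal peptidase acts on the periplasmic side of the membrane, after the peptide has engaged the export machinery. A glutamate in the hydrophobic core strongly hinders that step, and thioredoxin's rapid cytoplasmic folding further disfavours export. Processing or proteolysis would have to affect a sizeable fraction to matter, with 10% cleavage shrinking the difference by roughly 10%. That much loss is unlikely to obscure your result, and an intact mass will confirm what you have.

Self-association could also distort the fit, but the added charge reduces the peptide's stickiness, you are purifying soluble material, and the transition occurs in roughly 2 to 3 M guanidinium chloride, which discourages aggregation. A short, mostly disordered extension should mainly affect the circular dichroism baselines.

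I'd expect your value to be a fair estimate of this peptide's effect on thioredoxin stability, within fitting error of roughly a few tenths of a kcal/mol. Keep both proteins in the same disulfide state, check that refolding retraces unfolding, and if the m-values agree, use their mean times the midpoint shift. The result applies to the Ala-to-Glu peptide, and unmodified pelB could behave differently.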